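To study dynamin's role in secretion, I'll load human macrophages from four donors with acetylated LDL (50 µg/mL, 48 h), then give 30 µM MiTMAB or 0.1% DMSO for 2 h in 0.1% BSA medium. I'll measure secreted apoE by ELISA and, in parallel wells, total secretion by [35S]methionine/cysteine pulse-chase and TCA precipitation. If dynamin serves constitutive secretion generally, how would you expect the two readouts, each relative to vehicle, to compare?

Your two assays follow different pools. Newly made apoE passes through the Golgi and is then released, held on the cell surface or degraded, and the ELISA sees only the released portion, including protein made before treatment. The TCA pellet leaves free label behind but collects labelled protein however it reached the medium, including by shedding, unconventional export or leakage.

Leakage matters because MiTMAB is a cationic amphiphile and most incorporated label stays inside the cells. If roughly 10% is normally secreted, an extra 2–3% escaping would hide about half of a 50% block. Two hours at 30 µM with some albumin present is likely to be tolerated, but measure LDH in the same media. Add the drug only after the pulse, and express released counts as a fraction of medium plus cell counts, so that altered synthesis cannot mimic a block.

MiTMAB could also impair trafficking through membrane effects unrelated to dynamin. That would not change the expected direction, but attributing the result to dynamin would need support from dynamin-2 knockdown or an unrelated inhibitor.

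If dynamin serves constitutive secretion generally, I would expect both readouts to fall below vehicle by broadly comparable proportions, with total secretion probably falling somewhat less because some labelled protein leaves by other routes. ApoE is only a minority of the secreted protein, so a substantial fall in total counts would indicate a wider effect. A fall in apoE with unchanged total counts and no extra LDH would instead suggest cargo selectivity.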